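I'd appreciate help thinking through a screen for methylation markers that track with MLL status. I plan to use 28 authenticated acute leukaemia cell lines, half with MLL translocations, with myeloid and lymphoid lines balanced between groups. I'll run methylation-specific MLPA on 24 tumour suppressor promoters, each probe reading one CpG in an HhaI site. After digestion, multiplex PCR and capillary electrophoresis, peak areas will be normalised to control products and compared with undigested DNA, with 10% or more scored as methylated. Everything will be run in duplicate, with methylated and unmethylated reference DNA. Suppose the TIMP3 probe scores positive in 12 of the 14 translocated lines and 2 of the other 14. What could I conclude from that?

Your split would be 86% against 14%, which gives a two-sided Fisher's exact p of roughly 0.0004, or about 0.01 after correcting for 24 promoters. Balancing myeloid and lymphoid lines also removes the most obvious alternative explanation.

One concern is that the probe reads a single CpG, which may not represent the whole TIMP3 promoter. Methylation within a CpG island is usually well correlated between neighbouring sites, especially in cell lines, although a line near your 10% threshold could be misclassified. Such errors would generally blur a group difference. To create this one, the site would have to behave differently according to MLL status, in which case it would still be a marker. This limits what you can say about the promoter, but leaves the association intact.

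Incomplete HhaI digestion could also produce false positives, but it would have to affect mainly the translocated samples, and it would tend to raise many probes together. Your unmethylated reference and the other probes in each line should reveal that. Copy number differences largely cancel because each digest is compared with the same line's undigested DNA.

Finally, cultured lines often carry more promoter methylation than primary leukaemias. Both groups have been cultured, so this is an unlikely explanation for such a large contrast, but the frequencies may not carry over to patients.

You could conclude that methylation at this TIMP3 site is strongly associated with MLL translocation in these lines, making it a good candidate marker. The result would not establish that MLL fusions cause the methylation or that TIMP3 is silenced. Bisulphite sequencing and expression measurements would address its extent and possible effect, and primary samples would test its value as a clinical marker.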